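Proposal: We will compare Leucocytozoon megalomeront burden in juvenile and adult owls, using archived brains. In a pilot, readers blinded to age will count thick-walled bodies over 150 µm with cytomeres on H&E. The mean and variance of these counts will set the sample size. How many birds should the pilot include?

Review: Observer bias is the obvious worry, but blinding covers it. My concern is that the counted unit is defined only by its appearance. Such definitions admit unrelated objects, and replication doesn't remove them. In pollen scoring, stained blobs pass as viable grains however many images are taken.

Here, ordinary meronts crowded inside a vessel can resemble one walled megalomeront of about 300 µm. They would inflate the pilot mean and could distort its variance, so you might size the study for the wrong quantity.

Before fixing numbers, establish whether each apparent capsule belongs to a vessel. Budget adjacent sections for smooth muscle actin, and require supporting anatomy: a cellular lining, luminal erythrocytes and branches. Tally clusters and undetermined structures separately. Then calculate sample size from confirmed megalomeronts, each within one host cell with a greatly enlarged nucleus.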